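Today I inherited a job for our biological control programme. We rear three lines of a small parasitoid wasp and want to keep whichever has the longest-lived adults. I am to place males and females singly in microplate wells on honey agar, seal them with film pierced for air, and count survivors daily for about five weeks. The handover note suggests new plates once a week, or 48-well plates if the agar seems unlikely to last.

A quick ranking could make us discard our longest-lived line merely because it copes badly with wet wells. Agar under film gives off moisture, which can bead on the walls and run together. In fruit flies this appears to be a greater long-term hazard than drying food, and it affects strains unequally. Treating all my lines alike would therefore not guarantee a fair contest.

The decision that matters most is to replace plates every 2–3 days. I'll book Mondays, Wednesdays and Fridays, and cut the plate count if I cannot manage the work. I am dropping the 48-well idea, since more room does not save flies and may make matters worse as they get old.

My starting setup will be 96-well plates with about 170 µL of agar in each well. I'll wait until it has cooled and lost its surface moisture before applying film. A small cross over each well should let me aspirate the wasps without anesthesia, though I must check that they cannot squeeze out. Each wasp keeps its coordinates. I also want a fan in the incubator and no lamp warming one side.

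I am borrowing from thin evidence in male flies, where water has not been isolated as the killer. Before allowing any longer gap, I'll pilot weekly against frequent changes on replicate plates for every line and sex, with our usual rearing vials for reference. That must last all five weeks, because young wasps might tolerate what old ones cannot. Whatever the most vulnerable group needs will apply to everyone.

At each move I'll write down which wells have droplets and which bodies are wet or stuck. For each day of plate age, I'll calculate deaths over wasps alive at the start of that day. If this keeps rising and then resetting, or the lines converge with more frequent changes, I won't recommend discarding any line yet.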